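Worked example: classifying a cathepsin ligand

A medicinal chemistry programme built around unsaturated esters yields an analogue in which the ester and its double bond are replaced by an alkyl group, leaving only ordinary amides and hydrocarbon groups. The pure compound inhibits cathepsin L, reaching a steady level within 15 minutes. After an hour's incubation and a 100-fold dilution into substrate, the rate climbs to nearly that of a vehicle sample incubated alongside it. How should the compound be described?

A quick verdict of reversibility would mislabel a mild Michael acceptor that binds within minutes but takes hours to attach permanently. Such compounds need recovery compared after about 1 and 12 hours, against controls of matching age. This analogue, however, has lost its electrophile, so there is no slow bond-forming step to wait for. Binding had settled well before dilution, and the ordinary single experiment suffices. Divide the final rate by the vehicle rate and, since recovery is almost complete, report reversible inhibition, stating the one-hour preincubation.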